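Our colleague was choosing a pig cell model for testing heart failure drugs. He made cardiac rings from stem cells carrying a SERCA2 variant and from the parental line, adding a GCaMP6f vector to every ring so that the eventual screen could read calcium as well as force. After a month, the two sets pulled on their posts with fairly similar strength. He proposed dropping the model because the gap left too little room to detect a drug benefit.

The model should be kept until he has measured it without the reporter. GCaMP6f binds calcium throughout culture, so these rings may already be receiving a treatment. Such buffering can relieve calcium-driven stress in diseased muscle while reducing force in healthy muscle. Both changes would close the gap, however carefully doses were matched.

He should divide each line into untransduced, empty-vector and reporter rings across several differentiations, matching vector dose, age, pacing and bath calcium. For each group, he should calculate R as mean mutant force over mean parental force. The variant's deficit is 1 − R in untransduced rings, and comparing those with empty-vector rings tests transduction itself.

Next he should calculate I = R(reporter) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log force, with batch included. A value above one indicates masking, and absolute forces show which line moved.

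Support for this effect comes from one human phospholamban background, so pig rings may behave differently. If masking appears, he should screen for force in reporter-free rings.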